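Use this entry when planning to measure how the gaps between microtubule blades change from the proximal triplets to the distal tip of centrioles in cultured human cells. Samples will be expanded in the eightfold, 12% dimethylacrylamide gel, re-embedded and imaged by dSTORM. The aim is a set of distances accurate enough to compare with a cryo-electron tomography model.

1. Before gelation, incubate fixed coverslips in 0.1% (v/v) methacrolein at 37 °C for 7–10 minutes. This timing matters most. In this gel with urea/SDS, centrioles of some human cells end up a third smaller after three hours, and sharper localization cannot repair a wrong scale.

2. Leave methacrolein out of the monomer solution, where it makes tubulin labelling patchier.

3. Denature for 1.5 hours at 85 °C using 50 mM Tris at pH 6.8, 200 mM NaCl and 200 mM SDS. Expect centrioles roughly a tenth too large if this runs for six hours, and a tenth too small with urea/SDS.

4. Determine the gel factor after re-embedding, which can change it.

5. Divide about 20 end-on distal acetylated-tubulin diameters by that factor. Agreement with the 193 nm reference shows that the ring kept pace with the gel. Any longer anchoring must pass this test beside a matched eight-minute coverslip.

6. If briefly anchored rings miss, troubleshoot denaturation and gel composition. If they match, proceed to blade spacing.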